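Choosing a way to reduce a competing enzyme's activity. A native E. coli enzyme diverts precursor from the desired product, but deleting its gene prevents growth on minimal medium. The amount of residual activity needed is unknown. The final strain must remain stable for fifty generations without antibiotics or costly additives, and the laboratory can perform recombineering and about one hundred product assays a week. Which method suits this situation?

I would recombineer a small library of weaker ribosome binding sites and start codons at the gene's native locus. This samples a wide range of activity, which matters when the target is unknown, and the resulting strain needs no inducer or antibiotic.

1. Design about 20 to 30 ribosome binding site variants spanning roughly 1 to 50% of native translation, using an RBS calculator as a rough guide. Add an oligo with NNN at the start codon and let the screen choose, since strengths measured on another gene can shift severalfold and change rank, even for GTG and TTG. Check first for nearby in-frame starts, which could sustain expression whatever you substitute. Favour changes at several bases, which revert less readily, and avoid disturbing overlapping genes.
2. Introduce them without a marker by oligo recombineering with Cas9 counterselection, or by replacing a cat-sacB cassette. Recover on rich medium so that weak variants survive, and avoid a permanently mismatch repair deficient host.
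3. Screen growth in minimal medium in 96-well plates first, as this costs no product assays. Pick a few hundred colonies, because many random codons may be inactive. Keep clones ranging from normal to moderately slow, since the best often lie near the point where growth starts to suffer.
4. Assay about 80 clones plus parent controls in the first week. The following week, sequence the best ten and retest them in triplicate under production conditions, comparing titre and productivity.
5. Cure the editing plasmids and passage three lineages of each finalist in production medium. Eight 1:100 transfers give about 53 generations. Then recheck titre and sequence. Where titres are similar, choose the faster grower, as it faces less selection for escape.

If even the weakest variants grow normally and still divert precursor, add a weaker constitutive promoter. Promoter replacement is also the better choice if native feedback regulation cancels your reduction, though you should check for effects on downstream genes.

If every useful reduction costs too much growth, use a promoter that shuts down as growth ends, together with a degradation tag. An active-site mutation that lowers precursor affinity is attractive when one is already characterised. CRISPRi is handy for a quick test of whether knockdown helps, but is easily inactivated over fifty generations.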